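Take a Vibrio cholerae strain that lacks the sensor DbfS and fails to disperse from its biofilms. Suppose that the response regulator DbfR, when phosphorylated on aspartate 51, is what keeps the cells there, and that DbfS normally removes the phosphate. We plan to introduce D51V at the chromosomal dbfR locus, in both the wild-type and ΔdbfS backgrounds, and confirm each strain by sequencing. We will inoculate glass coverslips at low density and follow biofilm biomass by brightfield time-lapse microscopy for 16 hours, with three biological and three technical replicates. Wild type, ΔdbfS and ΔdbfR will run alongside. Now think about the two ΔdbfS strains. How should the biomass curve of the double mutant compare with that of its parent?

We start with the parent. Without DbfS to remove the phosphate, phosphorylated DbfR accumulates and holds the cells in the biofilm. Biomass should therefore rise and stay high after the wild type has peaked and begun to disperse.

Valine has no carboxyl group to accept a phosphate, so DbfR carrying D51V cannot be switched on at that site. Losing the phosphatase should then have little consequence, because there is no phosphate for it to remove.

We might wonder whether the substitution also destabilises DbfR, leaving the cells with less protein. For that to alter our prediction, having less DbfR would have to keep cells in the biofilm. Under our model it does the opposite, since a degraded regulator and a stable one that cannot be phosphorylated both leave the cell without the form that blocks dispersal. Protein levels would matter if we used this mutant alone to prove that phosphorylation is required, but we expect the same curve either way. Our ΔdbfR strain shows what that curve should look like, and D51V in the wild-type background should resemble it too.

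The double mutant should therefore build a biofilm, reach a peak that is probably lower than its parent's, and then lose most of its biomass within the 16 hours, much as the wild type does. Its ΔdbfS parent should remain high, so D51V should suppress the dispersal defect.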